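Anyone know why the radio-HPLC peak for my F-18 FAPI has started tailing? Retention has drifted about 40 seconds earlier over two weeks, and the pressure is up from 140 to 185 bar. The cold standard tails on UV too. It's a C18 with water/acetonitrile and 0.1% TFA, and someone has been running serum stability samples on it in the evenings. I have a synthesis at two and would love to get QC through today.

Serum protein fouling the guard or column inlet is much the likeliest cause, as it explains the pressure, tailing and earlier retention together. Since the cold standard tails too, the problem is chromatographic. Your surest route to QC today is a spare equivalent C18, equilibrated and checked with standard now.

Otherwise, replace the guard and inline filter, make fresh mobile phase with 0.1% TFA in both bottles, and inject the standard. That also covers a mobile phase error, which could shift retention and shape. If pressure stays high, check it with a union in place of the column to exclude a blockage elsewhere.

If the column is responsible, wash it to waste with the detectors disconnected, at half flow, reversed only if the manufacturer allows. Use about ten column volumes of 5% acetonitrile, two slow gradients to 90% with TFA present, then ten volumes of 50 to 75% isopropanol, watching the pressure. Starting aqueous avoids precipitating more protein. Ten volumes is about 15 mL for a 150 × 4.6 mm column, so allow two to three hours including re-equilibration. If pressure recovers but tailing persists, suspect an inlet void or acid-damaged phase and replace the column.

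Before starting the synthesis, run replicate standards and confirm that retention, tailing and resolution meet your limits, since a tail can hide a radiochemical impurity. If they fail, borrow a column or delay. Radio-TLC can measure free fluoride, but won't replace HPLC for release.

From tonight, give the serum work its own guarded column. Have those samples precipitated with two to three volumes of cold acetonitrile, spun hard and the supernatant diluted with water before injection.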